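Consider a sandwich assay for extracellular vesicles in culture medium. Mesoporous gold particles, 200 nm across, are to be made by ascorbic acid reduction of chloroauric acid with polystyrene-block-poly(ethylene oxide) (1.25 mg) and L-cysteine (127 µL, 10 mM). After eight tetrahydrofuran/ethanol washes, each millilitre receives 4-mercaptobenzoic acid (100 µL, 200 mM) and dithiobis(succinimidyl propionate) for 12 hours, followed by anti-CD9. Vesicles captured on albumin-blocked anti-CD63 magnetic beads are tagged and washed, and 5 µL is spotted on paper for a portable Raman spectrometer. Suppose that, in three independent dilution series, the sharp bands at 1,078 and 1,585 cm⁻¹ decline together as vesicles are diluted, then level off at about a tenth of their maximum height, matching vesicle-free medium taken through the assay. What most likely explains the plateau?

The identity of the bands narrows the possibilities. Sharp peaks at 1,078 and 1,585 cm⁻¹ are the characteristic ring modes of 4-mercaptobenzoic acid on gold. Their joint decline shows that fewer tags are retained as vesicles are diluted, and their persistence indicates that some reporter still reaches the paper without added vesicles.

Paper or synthesis residues could in principle contribute. Cellulose scatters near 1,095 cm⁻¹, and polystyrene has a band near 1,602 cm⁻¹. However, cellulose has no matching sharp band at 1,585, and polystyrene would reveal itself through a much stronger peak near 1,001. Cysteine has no aromatic ring, and eight washes followed by a large excess of aromatic thiol should leave the reporter dominating the surface spectrum. To explain the plateau, these materials would have to reproduce both reporter bands in the right proportions at a tenth of the maximum signal, which is implausible.

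Vesicles remaining in the medium, for example from serum, could also set a floor. That would require the control to contain appreciable material recognised by both antibodies, and it is described as vesicle-free. Retention of tags needs no such assumption. Antibody-coated 200 nm gold can adsorb to incompletely blocked beads, and dense particles or aggregates can settle or become trapped during magnetic collection. Because each tag is bright, a small retained fraction gives a clear, constant spectrum.

The plateau is therefore most likely real reporter signal from nanotags nonspecifically bound to, or carried over with, the beads. It is the assay blank, and the detection limit should be set from its mean plus three standard deviations. Running beads and tags in buffer alone should give a similar floor, while omitting the tags should remove both bands. Better tag blocking, a lower tag dose and a fresh tube at the last wash should reduce it.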